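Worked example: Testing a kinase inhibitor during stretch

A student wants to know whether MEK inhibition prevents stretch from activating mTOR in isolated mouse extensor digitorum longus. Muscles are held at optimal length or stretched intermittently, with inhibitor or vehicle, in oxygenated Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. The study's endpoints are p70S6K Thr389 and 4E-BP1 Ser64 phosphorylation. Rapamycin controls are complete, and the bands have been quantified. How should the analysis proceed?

Compare each stretched group with resting muscles given the same treatment, then compare those responses between inhibitor and vehicle. MEK inhibition can lower basal phosphorylation, so matched controls are essential.

The bath can stay as it is. High-glucose DMEM is called for when measuring stretch-induced protein synthesis, which may remain flat in supplemented Krebs-Henseleit despite active mTOR. Here, both endpoints are phosphorylation measurements, for which this buffer is adequate. The student should analyze the existing blots as planned and report the outcome as a finding about signaling.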